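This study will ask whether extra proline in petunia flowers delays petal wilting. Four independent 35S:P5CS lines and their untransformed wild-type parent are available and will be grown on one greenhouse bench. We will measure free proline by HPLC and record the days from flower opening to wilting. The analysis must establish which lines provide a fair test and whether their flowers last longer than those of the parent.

Eligibility will rest on inflorescence proline, since neither the promoter nor a seedling assay guarantees delivery to flowers. Each line will first be compared with the parent under normal watering. Lines with a clear increase will proceed on plain water.

The remaining lines will get a second test before exclusion. In proline-deficient Col-0 Arabidopsis (p5cs1/p5cs1 p5cs2/+), flowers stay low in proline despite 35S:P5CS2, and mild salt returns them to around the unstressed wild-type level, though the pollen defects persist. Petunia may not respond in the same way, so we will try a few plants per line on 100 mM NaCl twice weekly, from the beginning of flowering to the end of the pilot. Parent plants will be treated alongside, and floral proline will be remeasured in both.

Proline and flower longevity will always be compared within a watering regime, with the plant as the replicate, to avoid attributing salt responses to the transgene. Lines that clearly surpass the treated parent in proline will enter the wilting analysis under continued salt watering, and the rest will be dropped.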